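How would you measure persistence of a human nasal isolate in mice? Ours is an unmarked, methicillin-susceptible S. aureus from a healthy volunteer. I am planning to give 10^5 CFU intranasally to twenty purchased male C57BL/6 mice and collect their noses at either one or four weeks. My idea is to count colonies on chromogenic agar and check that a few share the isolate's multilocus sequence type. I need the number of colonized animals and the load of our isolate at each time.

Build in a finer identity check. Female BALB/c mice given low-dose JE2 can yield a different strain of the same sequence type and no detectable inoculum, probably because a resident keeps it out. Your mice and isolate differ, but you should not assume they are safe from a failure that looks like success.

Before dosing, culture noses and feces from the shipment, and save any isolates along with some inoculum. Try excluding or separating cages with carriers. Keep sham-dosed mice from that shipment in separate cages, because the screen can miss carriage.

At each harvest, sequence the spa repeat region of 14 random colonies per mouse, which detects a 20% minority about 95% of the time. Compare them with verified stock, the inoculum, and any baseline or sham isolates. Where a background strain shares your spa type, or baseline status is unknown, compare whole genomes.

Estimate your isolate's load as total CFU times the fraction of colonies matching it. Call an animal colonized only if it yields your strain and that strain is absent from baseline and sham cultures.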